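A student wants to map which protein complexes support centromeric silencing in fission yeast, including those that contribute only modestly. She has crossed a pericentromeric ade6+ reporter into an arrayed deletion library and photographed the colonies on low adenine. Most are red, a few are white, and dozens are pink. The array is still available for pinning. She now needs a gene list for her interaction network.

**1. Which genes should enter the network?**

She should choose them by growth without adenine. She pins quadruplicates onto adenine-free PMG alongside wild type, clr4Δ and sir2Δ. After about five days at 32°C, she grades growth as strong, intermediate, slightly above wild type or wild type. Every strain in the top two classes is a candidate, whatever its colour.

**2. How would using the white and pink colonies change her map?**

Strong mutants would be represented about equally well, but modest contributors would be buried among doubtful genes. Intermediate growth can be roughly four times richer in known silencing genes than intermediate colour. If some deletions alter only pigment, an untested possibility, they could form clusters unrelated to silencing.

**3. What should she check before interpreting the clusters?**

Evidence for this cutoff is limited, so she should compare the fraction of known silencing genes in each class of both readouts. She should confirm deletions by PCR and look for at least doubled native centromeric transcripts by RT-qPCR. An absent complex may still matter, because weak effects can be missed and essential genes are not tested.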